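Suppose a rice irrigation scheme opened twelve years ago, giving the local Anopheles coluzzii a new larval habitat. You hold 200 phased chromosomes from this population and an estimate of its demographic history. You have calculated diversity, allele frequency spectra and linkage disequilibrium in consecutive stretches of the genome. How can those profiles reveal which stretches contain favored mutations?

Most people would train a classifier on completed hard and soft sweeps, their linked flanks, and neutrality. Consider, though, how the profiles arise.

A new favored mutation drags its haplotype upward. At fixation, the center is nearly uniform, while recombination leaves the flanks with one frequent haplotype among varied others. Now stop the process halfway. The center itself holds that mixture, and recombination has barely narrowed the footprint. Its closest training match is plausibly a flank, so expect mainly linked calls and few soft ones, despite perfect centering.

It follows that training must include this state and its own flanks. Add partial hard, partial soft and both linked counterparts, stopping uniformly between frequencies 0.20 and 0.99. Simulate about 2,000 examples per class with your demography, masks and mispolarization. Use 11 subwindows, with selection off-center only for linked classes. Add iHS and SAFE summaries, normalize each statistic across subwindows, and fit a convolutional network. Most partial hard sweeps should become detectable with little loss elsewhere.

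This argument is not proof, and findings vary between groups. Test both models on held-out simulations of all nine classes.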